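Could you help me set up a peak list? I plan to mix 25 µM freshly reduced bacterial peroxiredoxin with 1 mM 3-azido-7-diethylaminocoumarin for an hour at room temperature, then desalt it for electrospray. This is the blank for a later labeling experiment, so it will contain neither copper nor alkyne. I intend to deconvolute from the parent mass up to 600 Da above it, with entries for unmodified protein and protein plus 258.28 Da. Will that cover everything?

Your list would miss both products. Millimolar azidocoumarin modifies reduced bacterial peroxiredoxin within an hour even without click reagents, and no adduct keeping the azide appears. Add +230.27 Da, which is 258.28 minus 28.01 and is assigned as addition with loss of N₂. Add −32.06 Da too, assigned as sulfur loss, and keep it separate from dehydroalanine at −34.08 Da. Start your window about 100 Da below the parent, and compare against a vehicle-only tube. For the later labeling experiment, use the azide-free aminocoumarin as your dye-only blank.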